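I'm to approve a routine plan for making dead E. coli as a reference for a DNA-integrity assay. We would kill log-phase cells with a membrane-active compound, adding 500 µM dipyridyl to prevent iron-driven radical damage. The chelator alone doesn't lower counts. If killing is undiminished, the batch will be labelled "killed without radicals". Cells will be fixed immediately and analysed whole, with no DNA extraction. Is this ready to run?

Shearing during extraction is what people usually fear with a DNA reference, but we won't be extracting anything. I keep returning instead to the protective additive, whose success is assumed and never measured. Being gentle to healthy cells doesn't make something protective in dying ones, since the main treatment changes the conditions in which it acts.

Here the only acceptance test is that cells still die. A batch in which dipyridyl made matters worse would pass easily. We could end up with heavily broken DNA as our baseline, and underestimate damage in every sample compared against it.

This can happen: dipyridyl that is harmless by itself can increase radical signal, DNA breaks and killing alongside a membrane-active compound. The evidence comes from a single compound and strain, the cause is unsettled, and other labs see protection with other agents. So I can't predict our result, and I can't approve the label without a pilot.

I'll ask for solvent and compound at 0, 250 and 500 µM dipyridyl in three independent cultures. We'll measure counts, DNA breaks and the radical probe hydroxyphenyl fluorescein, with unstained controls. Continued killing supports the label only if the signal returns to baseline in co-treated cells. We'll also compare chelator-free batches in air and in purged medium from anaerobic starters, still measuring breaks, since many can persist without oxygen. If dipyridyl raises either signal or breakage, it comes out of the recipe.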